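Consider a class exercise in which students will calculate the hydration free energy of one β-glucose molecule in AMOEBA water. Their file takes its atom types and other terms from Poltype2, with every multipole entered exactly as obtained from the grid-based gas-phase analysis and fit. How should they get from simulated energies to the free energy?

These energies arise as sugar–water interactions are switched on along a coordinate λ. Since G = −RT ln Z, where Z is the partition function, differentiation gives dG/dλ = ⟨∂U/∂λ⟩. Therefore ΔG = ∫₀¹⟨∂U/∂λ⟩dλ.

The energy U includes hydroxyl oxygen quadrupoles, so Poltype2's usual 0.7 scaling weakens glucose's hydration by several kcal/mol. This file contains the unaltered gas-phase multipoles, leaving nothing to restore.

The students should sample each window, integrate the averages and subtract the matching vacuum leg if internal interactions also change, using the file as supplied.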